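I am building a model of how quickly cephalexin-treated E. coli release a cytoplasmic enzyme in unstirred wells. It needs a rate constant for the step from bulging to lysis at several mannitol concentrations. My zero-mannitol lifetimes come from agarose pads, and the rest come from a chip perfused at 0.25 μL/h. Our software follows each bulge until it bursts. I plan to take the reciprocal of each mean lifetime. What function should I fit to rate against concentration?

Hold off on fitting, because those rates may not describe cell lysis. Gentle flow can detach bulges, which cease growing and linger regardless of what happens to the parent. Timing them would make your predicted release too slow, and anchoring the curve on pads would assign any flow effect to mannitol.

First, remeasure zero mannitol in the chip with the same flow, drug and medium switch. Then review the tracks, marking detachment wherever a gap or independent movement appears, and follow those cell bodies separately. Censor bulges that exit the field or outlast filming.

Give the model two competing exits from the attached state, rupture and detachment. If rates are roughly constant, estimate each as its event count divided by the total observed attached time, including time from bulges later detached or censored. Bootstrap the intervals, report detached fractions, and only then choose a curve.

Detachment's contribution to the delay is not established, so this is no guaranteed correction. Before predicting unstirred wells, check whether the attached rupture rates hold with flow stopped.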